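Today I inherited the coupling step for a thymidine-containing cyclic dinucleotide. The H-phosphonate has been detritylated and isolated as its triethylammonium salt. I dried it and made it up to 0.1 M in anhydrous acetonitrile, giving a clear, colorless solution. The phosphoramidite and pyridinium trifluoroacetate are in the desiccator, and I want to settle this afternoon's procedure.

Does this need dichloroacetic acid and pyridine first? That treatment earns its place, even without a trityl group, when a triethylammonium salt barely dissolves in acetonitrile and changing activators gets nowhere. Mine has already dissolved at the coupling concentration, so that obstacle is absent.

I will use pyridinium trifluoroacetate as usual with 1.3 equivalents of amidite, starting with a small portion. Once phosphorus NMR confirms the phosphite near 140 ppm and the retained H-phosphonate around 0–6 ppm, I will couple the rest and oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes.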